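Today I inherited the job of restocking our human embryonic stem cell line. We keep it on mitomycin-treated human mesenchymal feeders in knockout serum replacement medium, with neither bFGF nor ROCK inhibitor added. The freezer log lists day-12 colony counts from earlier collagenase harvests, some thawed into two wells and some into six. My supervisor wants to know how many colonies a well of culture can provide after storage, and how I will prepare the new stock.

Each logged count comes from the number of pieces harvested, the share plated, and the chance that a piece survived and grew. To compare entries, I must divide the mean count by the fraction of a harvested well that each recovery well received.

Simply repeating the collagenase harvest would leave me with relatively few pieces. On these feeders, separate cells can produce more colonies overall despite poor individual survival, possibly through sheer numbers.

So I will treat PBS-rinsed wells with 1 ml of Accutase at 37°C for roughly nine minutes, disperse gently, and add about 4 ml of medium. After straining, counting and pelleting (five minutes, about 200 × g), I will freeze each well in its own vial with our DMSO recipe. Recovery will be on fresh mesenchymal feeders with no bFGF, since adding it reduces colony formation here.

The benefit is only lightly documented and may be peculiar to this system. I will first thaw matched clump and single-cell vials in triplicate, score undifferentiated alkaline phosphatase-positive colonies on day 12, and verify karyotype and markers.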